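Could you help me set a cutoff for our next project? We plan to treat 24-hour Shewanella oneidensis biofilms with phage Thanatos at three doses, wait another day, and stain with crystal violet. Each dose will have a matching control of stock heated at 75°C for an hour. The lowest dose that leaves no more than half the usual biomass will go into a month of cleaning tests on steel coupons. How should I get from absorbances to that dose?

Add wells given plain medium, and let those define the usual biomass. Heated Thanatos stock appears to increase attached biomass during the first day of growth. If it does so in your mature biofilms, dividing by it would exaggerate removal and could let too weak a dose pass. Results differ between labs, so check your stock within this experiment.

1. Give the biofilms 10 µL of live stock (P), identically diluted heated stock (H), or plain medium (U). Confirm that the heated material forms no plaques.
2. Stain after 24 hours, subtract the blank, and average replicate wells.
3. Calculate P/U and H/U at every dose, in each of three independent experiments.

H/U is the factor by which a heated baseline would divide your remaining fraction. If it stays near one, either baseline will serve. Otherwise, report P/H as well, but base the choice on plain medium, since you want to know what the whole preparation achieves. Take the lowest dose with P/U consistently at or below 0.5 into the coupon tests.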